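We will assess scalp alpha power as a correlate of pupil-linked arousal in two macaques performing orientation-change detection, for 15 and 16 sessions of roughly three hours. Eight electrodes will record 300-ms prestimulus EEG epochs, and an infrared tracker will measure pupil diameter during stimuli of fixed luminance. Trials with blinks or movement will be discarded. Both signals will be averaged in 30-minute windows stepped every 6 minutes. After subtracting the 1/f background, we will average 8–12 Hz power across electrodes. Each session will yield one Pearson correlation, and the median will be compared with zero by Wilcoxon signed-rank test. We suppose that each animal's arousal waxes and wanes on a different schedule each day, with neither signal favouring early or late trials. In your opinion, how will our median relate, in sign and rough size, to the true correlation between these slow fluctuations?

Let's first count what a session gives us. Three hours yields about 26 windows, but neighbours share 80% of their data, so we have only about six independent stretches, or fewer if arousal changes very slowly. Two unrelated traces could easily correlate at plus or minus 0.4 in one session.

Would that push our median away from zero? It would need the chance correlations to favour one sign, as they would if both signals followed a common daily time course. Here the schedules differ between days and neither signal favours early or late trials. Smoothing therefore widens the scatter without giving it a direction. Because we test one coefficient per session, we never count overlapping windows as independent, and the signed-rank test remains reasonable. With a session spread of roughly 0.4, the median of 31 values has a standard error of roughly 0.1, somewhat more for each animal alone.

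Next, could measurement noise shrink the correlation? A 300-ms epoch gives a noisy, spectrally coarse estimate of alpha, but each window probably averages a hundred or more trials. To halve the correlation through EEG noise alone, the remaining noise variance would have to be three times the real slow variance, which is unlikely if alpha fluctuates appreciably. We should expect modest attenuation. Fixed luminance and artefact rejection also remove the obvious outside drivers, while the small-sample bias of Pearson's coefficient is minor beside our scatter.

So we expect the median to have the same sign as the true correlation and roughly the same size, perhaps a little closer to zero. A true value of −0.4, for example, would probably give something around −0.3 to −0.4, give or take 0.1. If the true correlation is zero, our median should sit near zero, however striking individual sessions look.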